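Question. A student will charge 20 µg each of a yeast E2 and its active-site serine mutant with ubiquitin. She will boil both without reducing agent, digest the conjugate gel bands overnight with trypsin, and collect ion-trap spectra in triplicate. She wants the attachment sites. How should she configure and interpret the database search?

Model answer. The settings depend on what is presumed to survive processing. Such presumptions are often too gloomy when detection requires only remnants. Spiders kept for years in 95% ethanol still yield RNA sequences, probably because dehydration slows decay, and overlapping fragments suffice. Here a fraction of the modified peptide suffices, so excluding cysteine as too labile would discard a real site.

With abundant conjugate, expect both thioester and oxyester to remain identifiable after boiling and in-gel digestion. Allow a variable 114.0429 Da on lysine, cysteine, serine and threonine, requiring accurate precursors, site-defining fragments and absence without ATP. Losses may still be large. For a scarce substrate, denature in SDS at room temperature, and test a short pH 5 digest on these standards before discounting lability.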